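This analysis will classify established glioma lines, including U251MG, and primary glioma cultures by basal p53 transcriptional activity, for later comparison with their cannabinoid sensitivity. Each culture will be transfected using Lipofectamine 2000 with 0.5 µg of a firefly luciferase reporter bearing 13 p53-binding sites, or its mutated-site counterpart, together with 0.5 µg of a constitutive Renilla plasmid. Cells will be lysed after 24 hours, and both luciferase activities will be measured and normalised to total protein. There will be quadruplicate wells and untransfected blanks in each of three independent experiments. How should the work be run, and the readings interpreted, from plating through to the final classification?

My first concern is delivery, since primary cultures may transfect poorly and look p53-deficient. Renilla exposes that failure, however, and thirteen binding sites should give ample sensitivity where delivery is adequate. Protein normalisation alone would not correct for delivery, so I need the firefly-to-Renilla ratio, in which protein cancels.

Next I consider what else the reagents do. Cationic lipid and foreign DNA can stress cells and raise wild-type p53 activity. That could distort fine rankings, but it cannot restore a DNA-binding mutant, so it is unlikely to reverse an active or inactive classification. Likewise, p53 can repress the promoter driving Renilla, but this should affect both reporter arms similarly and largely cancel.

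I would plate low-passage cultures to reach about 70 to 80% confluence, transfect without antibiotics at a constant, tolerated lipid-to-DNA ratio, and change the medium after four to six hours. At 24 hours I would check cell health, lyse in passive lysis buffer, read both luciferases within their linear ranges, and use a detergent-compatible protein assay. After subtracting blanks, I would divide firefly/Renilla for the intact reporter by that for the mutated reporter, obtaining one value per experiment.

The plan should support the classification. I would call a culture active when that value reproducibly exceeds a preset threshold, such as twofold, and low or inactive when it is near 1 with Renilla well above background. Weak Renilla means unclassified. U251MG, which carries mutant p53, should be inactive, and a known wild-type line should be active. I would resolve borderline cultures by testing p21 induction with nutlin-3, and describe the values as activity under transfection conditions.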